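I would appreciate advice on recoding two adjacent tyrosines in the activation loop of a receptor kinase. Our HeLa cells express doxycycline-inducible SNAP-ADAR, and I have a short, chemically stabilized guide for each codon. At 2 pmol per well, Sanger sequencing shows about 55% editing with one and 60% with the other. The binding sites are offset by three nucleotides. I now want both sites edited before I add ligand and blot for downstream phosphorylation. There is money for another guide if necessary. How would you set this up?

A G peak in your trace records an edit that remains after the guide has gone. Short SNAP-ADAR guides appear to bind only briefly, however well they resist nucleases, so both of yours should be able to visit the same transcript. Start by transfecting them together. A dual-site guide would need fresh validation, and staggering would give the first edit time to fade as RNA turns over.

1. Add doxycycline 24 hours beforehand and keep it present.
2. Prepare one mix with 2 pmol of each guide. Reverse-transfect 50,000 cells per well of a 96-well plate in 150 µL, giving about 13 nM of each. Resist adding extra, because guides attach covalently to a limited supply of enzyme.
3. In parallel, pair each guide with 2 pmol of a non-overlapping guide that also recruits the editor. Keep your usual single-guide wells too.
4. Collect RNA at your usual time. Sequester residual guides with complementary DNA before reverse transcription, then calculate G/(A+G) from the peak heights at each site.
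5. Proceed if the overlapping pair matches the dose-matched controls. If editing drops with any partner, titrate the dose. Consider staggering or redesign only if the loss is specific to the overlapping pair.
6. For the blot, transfect both guides again at 48 hours and add ligand at about 72 hours. Old protein must turn over, while editing wanes after roughly three days in fast-dividing cells. This timing comes from single-guide use, so adapt it to your receptor.
7. Sequence individual amplicons if you need the doubly edited fraction. Yields p and q only place it between max(0, p+q−1) and min(p, q). If your yields hold, that means 15% to 55%, or pq = 33% under independence.

The evidence for this approach is narrow, and it is not a proven optimum, so let step 3 confirm it for your pair.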